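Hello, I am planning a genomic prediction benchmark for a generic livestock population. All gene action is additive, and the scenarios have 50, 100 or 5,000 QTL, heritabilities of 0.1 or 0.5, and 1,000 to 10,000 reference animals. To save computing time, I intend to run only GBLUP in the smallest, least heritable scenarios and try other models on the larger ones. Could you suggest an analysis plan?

Keep a random forest in those small scenarios. Fifty QTL, heritability 0.1 and 1,000–2,000 animals is where it is especially likely to overtake GBLUP, whose equal marker variances cannot exploit a few large loci.

Tune it on an independent replicate. Give both models twenty identical replicates per scenario, score them against descendants' true breeding values, and report paired differences with standard errors.

Organise the results by QTL count, expecting a nearly flat GBLUP curve and a falling forest curve. Where they cross is uncertain, so let your runs locate it.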